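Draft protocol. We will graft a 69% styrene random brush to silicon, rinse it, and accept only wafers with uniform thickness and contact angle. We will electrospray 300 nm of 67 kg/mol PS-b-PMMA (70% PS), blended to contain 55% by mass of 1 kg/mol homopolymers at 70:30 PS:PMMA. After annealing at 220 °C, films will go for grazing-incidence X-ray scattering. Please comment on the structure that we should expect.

Comments. Patchy grafting is the usual concern, but your acceptance checks cover that.

More consequential is that the brush composition suits an undiluted copolymer, while most of this film consists of small, free chains. Such chains carry many ends for their mass, and ends are thought to favour a hard boundary. They probably accumulate there, so that their preferences help to decide how the whole structure sits.

Your total PS fraction is 0.45 × 0.70 + 0.55 × 0.70 = 0.70, which gives PMMA cylinders, and the loading is in the best range for order. Lying down would let the PS matrix and its plentiful homopolymer cover the styrene-rich brush, probably repaying the cost of shutting out the scarcer PMMA. If you indexed the pattern as upright cylinders, you would overstate the period by about 15%.

Expect horizontal cylinders, the reverse of the neat-copolymer rule. On this brush it is the lamellar blends that mostly stand vertically, even through 300 nm. Please add these steps:

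1. Prepare companion films from low loading upward and track the primary peak, q*. Expect poor order below about 20% homopolymer.
2. Look for a dominant in-plane peak near (√3/2)q*, the signature of horizontal cylinders.
3. Calculate the period from q* itself.
4. Image a cross-section to confirm the orientation down to the brush.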